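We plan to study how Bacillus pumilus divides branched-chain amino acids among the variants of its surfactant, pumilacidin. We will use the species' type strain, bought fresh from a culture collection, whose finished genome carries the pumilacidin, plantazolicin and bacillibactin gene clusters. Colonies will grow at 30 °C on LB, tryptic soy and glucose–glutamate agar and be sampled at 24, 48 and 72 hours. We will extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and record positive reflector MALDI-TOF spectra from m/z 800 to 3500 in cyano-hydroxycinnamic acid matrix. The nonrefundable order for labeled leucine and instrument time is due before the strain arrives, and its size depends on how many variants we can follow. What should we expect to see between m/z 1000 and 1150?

My first thought is a ladder of variants 14 Da apart. A pumilacidin with a C15 fatty acid and terminal valine has a mass near 1035.7, giving 1035.7 + 1.0 = 1036.7 protonated, 1035.7 + 23.0 = 1058.7 with sodium and 1035.7 + 39.0 = 1074.7 with potassium. Three more methylenes would take the sodium series to 1058.7 + 42.0 = 1100.7.

If I saw that ladder, could I count variants? Not directly, because adducts multiply the peaks, and replacing valine with isoleucine adds the same mass as lengthening the fatty acid. Leucine and isoleucine are also indistinguishable by mass.

Could the window be empty instead? The solvent and matrix suit these lipopeptides, and three media at three times make it unlikely that I would simply miss production. But all of that assumes the strain makes pumilacidin, and my only evidence is a gene cluster. The synthetase must be intact, expressed and activated by an Sfp-type phosphopantetheinyl transferase. Long-cultivated Bacillus strains can keep their clusters while losing production, as B. subtilis 168 has through defective sfp. Buying a fresh culture would not undo a defect already in the deposit.

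Do the other clusters reassure me? They don't, since they too show only potential. Bacillibactin needs the same activation and could vanish along with pumilacidin. Plantazolicin is ribosomally made, so it could give a good signal above this window even in a strain making no lipopeptide.

So I would not size a nonrefundable order on the full ladder. If the strain produces, I am fairly confident of roughly four to six mass classes with their adducts. Whether it does is uncertain, and I regard an empty window as a serious risk, though not an established defect.

Before paying, I would inspect the finished genome for frameshifts or truncations in sfp, the synthetase genes and the comP and comA regulators, and switch to a confirmed producer if any is broken. Since intact genes still would not prove production, I would commit only to the minimum leucine and instrument time until an unlabeled spectrum shows what there is to follow.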